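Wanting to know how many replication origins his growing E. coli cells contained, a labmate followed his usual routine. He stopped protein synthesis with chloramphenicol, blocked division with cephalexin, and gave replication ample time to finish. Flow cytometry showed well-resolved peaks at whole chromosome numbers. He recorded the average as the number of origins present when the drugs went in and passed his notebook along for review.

What stands out is that he blocked translation but left transcription running. Initiation continues longer in chloramphenicol than in rifampicin, and those additional rounds finish as equally well-resolved peaks. His average is therefore a ceiling on the starting origin number, possibly about a quarter too high.

He should repeat with 300 µg/ml rifampicin and 36 µg/ml cephalexin, added together for about four hours, and report that mean. The evidence from different labs is mixed, so running his old treatment on the same culture will show whether his conditions are affected.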